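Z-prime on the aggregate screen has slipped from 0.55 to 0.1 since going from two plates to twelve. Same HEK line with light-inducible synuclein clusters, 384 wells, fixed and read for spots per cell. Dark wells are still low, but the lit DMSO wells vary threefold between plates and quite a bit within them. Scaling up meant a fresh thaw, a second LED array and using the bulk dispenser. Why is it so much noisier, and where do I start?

My best bet is uneven light dose, especially from the second array, since the noise appears on induction. Next come uneven dispensing and variable expression in the fresh thaw.

Start with heat maps of existing spot and nuclei counts, grouped by array and processing order. Differences by array suggest light or heat, so match irradiance and temperature at the wells. Stripes or drifting cell counts suggest dispensing, so clean, prime and keep cells mixed. Also standardize the delay from illumination to fixation, because clusters can dissolve while plates queue.

Then run DMSO plates on both arrays, each half hand-seeded and half bulk-dispensed, with dark controls. If all remain noisy, compare expression against an earlier vial. Scale up again once Z-prime exceeds 0.5, staggering plates on the original array if necessary.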